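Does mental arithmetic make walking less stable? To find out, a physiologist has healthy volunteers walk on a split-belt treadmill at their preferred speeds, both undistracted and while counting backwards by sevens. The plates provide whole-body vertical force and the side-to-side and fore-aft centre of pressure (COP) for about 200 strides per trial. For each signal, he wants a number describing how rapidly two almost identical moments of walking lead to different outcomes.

The number required is the short-term divergence exponent, and the crucial decision is where to fit it. Divergence rises steeply for approximately 0.5–0.75 stride in vertical force, 1.5–2 strides in side-to-side COP and longer still in fore-aft COP. Guessing from waveform period can place the bend about twofold too early for the first two and fourfold or more for the third. A universal one-stride window thus flattens the force slope with plateau while covering only part of either COP rise. Use the height of the curve to place the window instead.

1. Extract 150 unfiltered strides from each trial and resample them by spline to 200 points per stride.
2. Give each signal its own delay, taken from the first minimum of its mutual information. Embed it in a dimension checked by false nearest neighbours, typically five.
3. For every embedded point, locate the closest point belonging to another cycle. Average the natural logarithms of their distances t strides later to obtain y(t).
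4. Continue until the plot levels off, leaving the most room for fore-aft COP.
5. Define R = max(y) − y(0). Fit a line from the first crossing of y(0) + 0.1R to the first crossing of y(0) + 0.9R. Its slope is the exponent per stride. Measuring from y(0) matters because changing units shifts the whole logarithmic curve.
6. Draw each line on its curve to confirm that it spans the steep portion. The rule is unsuitable if a prolonged, gentle rise accounts for most of R. Because the curves fluctuate, repeat with modestly altered thresholds and curve lengths.
7. Compare counting with undistracted walking, testing speed as a covariate because it can conceal a condition effect.

The timings are approximate readings by eye and may differ with other equipment or processing. Height-based fitting is consistent, but is not known to be more reliable than fixed windows. Supply step or stride fits too when comparing with the literature.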